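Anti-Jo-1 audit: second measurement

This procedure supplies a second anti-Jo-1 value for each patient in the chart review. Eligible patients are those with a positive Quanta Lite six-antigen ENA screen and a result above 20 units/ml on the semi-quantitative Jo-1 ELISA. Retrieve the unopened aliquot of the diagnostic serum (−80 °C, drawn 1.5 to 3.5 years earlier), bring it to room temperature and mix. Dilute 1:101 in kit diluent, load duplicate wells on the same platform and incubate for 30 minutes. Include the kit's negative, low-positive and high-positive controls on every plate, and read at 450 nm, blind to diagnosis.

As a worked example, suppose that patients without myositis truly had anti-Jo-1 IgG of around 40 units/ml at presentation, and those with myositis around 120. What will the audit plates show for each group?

If I imagine this audit giving a wrong answer with every kit control in range, I have to look at what those controls never went through, which is years in the freezer followed by thawing and sampling. They tell me that the plate worked, but nothing about the history of a patient's aliquot.

My first thought is that the antibody might have decayed, turning the weaker group negative and making their original results look spurious. To fall from 40 units/ml to the cutoff of 20, a sample would have to lose roughly half its reactivity. IgG in serum is very stable at −80 °C, and these unopened aliquots have been spared repeated thawing. Over 1.5 to 3.5 years, I would expect any loss to be smaller than ordinary assay variation. Frozen serum can also thaw into layers of different concentration, but the mixing step deals with that.

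Next I wonder about kit lots, since a new lot can pass its own controls while reading a little differently from the one used years ago. On the same platform and at the standard dilution, I would roughly allow 10 to 20% for lot and run differences. That puts the lower group at about 32 to 48 and the higher at about 95 to 145, which neither crosses the cutoff nor closes a threefold gap. An individual who originally scraped past 20 could slip below it, but a group truly at 40 should not.

So I expect the audit plates to read around 40 units/ml for patients without myositis and around 120 for those with it. Both groups should remain positive and about threefold apart, because the antibody present at diagnosis will still be in the stored serum, whether or not the patient had myositis.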